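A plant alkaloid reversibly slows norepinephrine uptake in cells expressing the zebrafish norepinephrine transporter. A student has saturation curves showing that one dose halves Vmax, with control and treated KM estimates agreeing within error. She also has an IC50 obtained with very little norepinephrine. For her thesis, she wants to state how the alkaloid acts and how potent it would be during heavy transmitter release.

Question 1. Can she reuse her IC50 for heavy release?

She cannot assume so. Substrate can crowd transporters into the inward-facing state, making an inhibitor that prefers this state around three times more potent. That magnitude has little evidence behind it, and she must test it in her protein.

Question 2. Wouldn't KM have revealed such a preference?

It might not. Treated KM divided by control KM equals f + (1 − f)Kiu/Kic, where f is the fraction of Vmax left, and Kic and Kiu are apparent inhibition constants at rest and at saturation. With f = 0.5 and Kiu one quarter of Kic, KM falls by less than 40%, which noisy uptake readily obscures.

Question 3. Which measurement decides the matter?

She should titrate the alkaloid in parallel at 0.05, 1 and 5 times KM, with matched preincubation and linear uptake, then estimate IC50(low)/IC50(high) with confidence limits. Pure noncompetitive inhibition predicts 1. A ratio convincingly above 1 but well short of 20 suggests mixed inhibition that strengthens as transmitter rises.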